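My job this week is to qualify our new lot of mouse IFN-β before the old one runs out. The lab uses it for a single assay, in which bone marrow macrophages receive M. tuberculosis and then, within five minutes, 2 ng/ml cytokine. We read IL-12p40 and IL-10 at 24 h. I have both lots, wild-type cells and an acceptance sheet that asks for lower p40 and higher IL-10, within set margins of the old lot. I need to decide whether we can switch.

The natural first move is to run the lots side by side and accept the new one if it suppresses p40 about as well as the old. Before ordering plates, I want to be sure that lower p40 is really what active IFN-β should produce.

It would be the wrong expectation if we pretreated. With 8–12 h of exposure before infection, IFN-β can raise p40 and TNF-α even while raising IL-10, and a perfectly good lot could fail our sheet. But our cytokine goes in within five minutes of the bacteria, and we use it for nothing else. There is no pretreatment period. Suppression is the right expectation, and a series of lead times would add nothing to this decision. I will do the ordinary comparison.

I will start by setting up triplicate infected wells for vehicle, old lot and new lot, with uninfected wells to show background. All will come from one cell preparation, and I will dilute both lots in the same medium.

Next I will dose as we always do, harvest everything at 24 h, and put the samples for each cytokine on one ELISA plate, so that plate differences cannot pass for lot differences.

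Then I will average the triplicates and divide each lot's concentration by the infected vehicle value. I expect roughly a third of the p40 to remain and the IL-10 ratio to exceed one. If the old lot fails to suppress, the run cannot judge the new one, and I will check the cells and reagents.

After that, I will repeat with independent cell preparations, since triplicate wells mostly tell me about my pipetting. For each run I will divide the new lot's ratio by the old lot's and compare the results with the sheet's margins.

If both cytokines meet those margins, I will sign off the new lot for addition at infection, and we can switch.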